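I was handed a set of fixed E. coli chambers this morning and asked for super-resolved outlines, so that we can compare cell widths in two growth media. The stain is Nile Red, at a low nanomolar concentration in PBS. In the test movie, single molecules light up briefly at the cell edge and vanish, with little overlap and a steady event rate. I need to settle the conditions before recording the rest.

Is the PBS costing me anything I know how to recover? It would be if I were localising DNA with Hoechst conjugates of JF503, JF549 or JF646. Those blink by binding too, yet they give more photons in Tris with cysteamine, without much change in binding time. The membrane probes Potomac Yellow and Potomac Gold also brighten in that mixture.

My stain, though, is Nile Red. It is not a rhodamine, and it belongs to neither group. Sharing a way of blinking does not mean sharing a response to buffer, so I have no grounds to expect that gain. PBS is a normal medium for Nile Red PAINT, and the test movie behaves as it should.

I will stay with PBS. I will use the same dye concentration, exposure and laser power for both sets, and record until the outlines are continuous. After drift correction, I will estimate precision from nearest neighbours in adjacent frames and merge repeated detections. Then I will measure each width across the middle of the cell, perpendicular to its long axis.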